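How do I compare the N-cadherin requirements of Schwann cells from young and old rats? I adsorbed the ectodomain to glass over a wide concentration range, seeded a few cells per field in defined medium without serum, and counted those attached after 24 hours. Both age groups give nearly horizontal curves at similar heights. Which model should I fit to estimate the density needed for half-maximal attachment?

No model can recover that density from these curves. Cells appear to lay down their own adhesive proteins on glass, even when seeded thinly for one day without serum. Both groups could be gripping that layer while differing considerably in their need for cadherin. This has not held in every lab, so check by plating each on untreated glass.

The essential fix is to make cadherin the only foothold. Get hexagonal arrays of gold dots about 5 nm across, spaced from 30 to 140 nm, and verify them by electron microscopy. Make the surrounding glass repellent with polyethylene glycol (PEG) silane. Put thiol-nitrilotriacetic acid on the dots, followed by nickel. Then add ectodomain, oriented by a membrane-proximal His tag, at 1 µg/mL in PBS overnight at 4°C. After five washes of 15 minutes each, seed in calcium-containing medium.

PEG without cadherin must retain essentially no cells of either age at 24 hours. If it passes, convert each spacing d, in nanometers, to 1.155 × 10⁶/d² molecules/µm², assuming one per dot. Sample extra spacings where attachment falls, then fit each age separately.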